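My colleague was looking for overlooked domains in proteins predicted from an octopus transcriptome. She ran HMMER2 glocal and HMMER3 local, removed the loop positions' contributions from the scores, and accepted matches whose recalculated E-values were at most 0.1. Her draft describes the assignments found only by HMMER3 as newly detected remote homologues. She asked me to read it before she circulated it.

Applying 0.1 to both outputs is customary, but it is too lenient, especially for HMMER3. After such rescoring, expect about half of HMMER2's reported wrong-superfamily matches to survive, and about four in five of HMMER3's. Her discoveries could include many of these. She should run structurally classified proteins through both pipelines, collect each program's wrong-superfamily matches, and choose separate cutoffs admitting the same fraction, say 1%. HMMER3 will probably need a hundredfold to thousandfold tighter limit. That range is provisional, so her own calibration should decide.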